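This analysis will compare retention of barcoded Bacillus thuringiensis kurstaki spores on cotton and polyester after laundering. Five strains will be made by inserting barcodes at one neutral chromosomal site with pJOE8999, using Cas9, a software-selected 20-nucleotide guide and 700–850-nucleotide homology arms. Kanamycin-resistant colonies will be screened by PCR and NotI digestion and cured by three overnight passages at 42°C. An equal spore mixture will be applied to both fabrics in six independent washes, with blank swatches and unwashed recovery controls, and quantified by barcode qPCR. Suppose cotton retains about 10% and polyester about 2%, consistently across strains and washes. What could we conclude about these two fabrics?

The first thing I'd ask is whether the fivefold gap could come from measurement. Cotton and polyester can differ in how readily they release spores and in how much PCR inhibitor they carry into an extract. Your unwashed controls correct for that, provided each fabric is normalised to its own control. Laundering would then have to shift their relative recovery about fivefold to erase the result, which is unlikely with well-rinsed swatches. Spiking washed blank extracts would reveal any detergent inhibition.

Barcode qPCR also counts DNA from dead spores and any free DNA left from sporulation. Free DNA that washes away would lower both percentages by a similar factor, largely preserving the ratio. To create the gap, it would have to be abundant and stick preferentially to cotton through washing, which is unlikely with a well-cleaned spore preparation. Viability remains unmeasured, however.

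The 42°C passages could also cure native plasmids, including those carrying crystal toxin genes, so the strains might differ from their parent in more than a barcode. That matters if you want them to represent a commercial spore and crystal preparation. It does little to this comparison, because both fabrics receive the same mixture, and agreement among five strains argues against a quirk of one clone.

You could conclude that, under these loading and washing conditions, this cotton retains about five times as much spore-associated DNA as this polyester, most plausibly because it holds more spores. That corresponds to roughly 90% removal versus 98%, or 1.0 versus 1.7 logs, with neither fabric cleared. The six washes provide the independent replication, while the barcodes show consistency within one strain background. The result applies to these two textiles, since weave and finish differ along with fibre type, and you would need plating to say how many retained spores are alive.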